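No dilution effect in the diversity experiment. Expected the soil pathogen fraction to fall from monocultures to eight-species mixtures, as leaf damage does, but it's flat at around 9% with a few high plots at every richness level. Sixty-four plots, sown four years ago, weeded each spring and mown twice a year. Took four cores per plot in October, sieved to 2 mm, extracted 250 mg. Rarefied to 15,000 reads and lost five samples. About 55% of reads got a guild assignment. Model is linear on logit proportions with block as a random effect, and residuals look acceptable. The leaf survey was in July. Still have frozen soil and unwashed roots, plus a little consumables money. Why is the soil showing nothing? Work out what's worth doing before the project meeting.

My best bet is that the bulk soil pathogen fraction is too blunt a measure. It pools specialists, which should dilute, with generalists and resting spores, which needn't. Leaf damage in July also reflects different organisms from soil DNA in October. Five lost samples and the model are unlikely to explain a flat line, so I'll work in this order:

1. Split up the pathogen total. I'll separate likely specialists from generalists and ambiguous genera such as Fusarium, then test specialists against their hosts' abundance. The label also covers parasites of plants I never sowed, including moss that weeding leaves behind, and one abundant taxon could mask a decline. So I'll look up the hosts of the leading taxa, then refit with and without the dominant one and any specialists on unsown plants. With 45% of reads unassigned, I should also identify the top twenty unknowns by hand and check that assignment rate doesn't vary with richness.

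2. Check whether plant identity matters more than richness. High plots at every level could share one susceptible host, so I'll compare their sown species, actual cover and field positions. If they do, host cover goes into the model. Moss is only a possibility here, but if a moss parasite such as Eocronartium dominates those plots, I'll check whether it tracks moss cover. The cover data will also show whether the richness gradient has survived four years.

3. Test the roots. Sieving removed much of the tissue where active pathogens live, so this is the best use of the money. I'll take about eight monocultures and eight of the eight-species plots across blocks, matching species as far as possible, then wash the roots, score lesions and extract DNA for ITS2. An oomycete marker is worth adding if affordable, since fungal primers largely miss Pythium.

4. Check absolute abundance. A constant 9% could hide a change in total fungi, which qPCR on the existing extracts would reveal cheaply. More soil sequencing can wait.

Before the meeting, I'll do the first two, score the roots and get a sequencing quote. I'll bring the richness slope with its confidence interval to show how large a decline I can exclude. If specialists and roots are flat too, dilution may really be weak below ground here, and a plant-soil feedback assay with fresh soil would be the next test. For now, the result is dilution in leaf damage with none detected in the bulk soil fungal pathogen share.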